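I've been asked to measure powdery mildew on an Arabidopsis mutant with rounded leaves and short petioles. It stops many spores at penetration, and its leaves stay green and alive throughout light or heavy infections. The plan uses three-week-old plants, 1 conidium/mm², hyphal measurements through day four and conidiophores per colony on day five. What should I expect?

This is a short assay on an unfamiliar mutant, and short assays can mistake a delayed response for a missing one. That takes a response still to come when scoring stops. In mutants with late necrosis, a light inoculum leaves tissue alive through day five, which is probably why their resistance can go unseen.

But these leaves don't die at either dose, and the defence I'm measuring acts as the fungus tries to enter. It will have done its work days before I count.

I expect fewer established colonies per germinated spore than on wild type. Those that get through may or may not grow normally, and isolated colonies will let me tell. I'll inoculate both genotypes together at 1 conidium/mm², record establishment, measure hyphae through day four and count conidiophores on day five, as planned.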